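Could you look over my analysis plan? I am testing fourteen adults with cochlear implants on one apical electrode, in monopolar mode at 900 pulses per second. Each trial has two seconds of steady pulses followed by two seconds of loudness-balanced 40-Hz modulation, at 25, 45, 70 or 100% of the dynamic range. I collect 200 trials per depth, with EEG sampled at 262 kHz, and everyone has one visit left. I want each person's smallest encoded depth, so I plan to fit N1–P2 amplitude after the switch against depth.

Make the 40-Hz steady-state response in the modulated half of your trials the primary measure. In implant users, N1–P2 usually disappears below full depth while phase-locking persists, so your fit would give inflated thresholds or none.

1. Take the mastoid opposite the implant, referenced to Cz. Before filtering, interpolate linearly from 100 µs before each pulse onset to 900 µs after.

2. Confirm that what remains is neural, since artifact can also test significant. At the last visit, record five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency. Slope/360 should be 0.030–0.050 seconds. If it is near zero, or phase sticks at 0° or 180° across depths, report that person as unmeasurable.

3. At each depth, drop the 5% of segments with the largest peak-to-peak amplitudes and extract the 40-Hz Fourier coefficients.

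4. From the mean m and covariance S of their real and imaginary parts across N segments, compute T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom, and compare random halves.

Report the shallowest depth with p < 0.05 as an upper bound, alongside the noise, and flag failures at deeper modulations. This is not a validated perceptual threshold.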